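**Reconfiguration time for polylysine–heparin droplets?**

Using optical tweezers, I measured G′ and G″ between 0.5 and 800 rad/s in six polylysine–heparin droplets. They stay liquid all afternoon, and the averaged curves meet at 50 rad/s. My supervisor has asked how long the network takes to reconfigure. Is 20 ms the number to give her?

**Best answer**

Condensate moduli often contain two relaxations, and a single crossing can hide that. The quicker one is attributed to conformational motion and the slower one to network reconfiguration. If the quick mode has more than about a quarter of the slow mode's viscosity, your 20 ms mostly reflects the quick mode, and the network could take several times to over ten times longer.

To find out, fit G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²] in one regression, with shared, nonnegative viscosities η₀ and η₁ and times τ₀ < τ₁. Use log residuals and vary the initial values. Also try a single mode and a version with τ₀ = 0, choosing by residuals and an information criterion.

Give your supervisor τ₁, with an interval from resampling the droplets, plus τ₀ and η₀/η₁. Verify that the viscosities add up to the low-frequency G″/ω. If τ₁ approaches 2 s, the limit of your sweep, collect slower oscillations. Until then, describe 20 ms as a crossover time that sets a lower bound.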